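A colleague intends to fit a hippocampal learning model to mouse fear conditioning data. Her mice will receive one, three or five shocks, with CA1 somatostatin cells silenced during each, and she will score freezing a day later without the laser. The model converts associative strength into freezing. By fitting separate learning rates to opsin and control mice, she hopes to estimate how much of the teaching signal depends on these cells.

The weak point is that the fit will attribute any loss of freezing to slower learning. Silencing these cells during shocks leaves a fear association that emerges under renewed silencing, and her design never samples that condition. No fitting procedure can recover it from laser-off scores.

She should test each mouse in the training chamber and a novel one, in counterbalanced order, with 5 minutes off, 3 on and 2 off at the training light settings. The first 3 minutes in the training chamber supply her original measure. The change from the last 2 minutes before illumination supplies the new one. She also needs a pre-training light test, fluorophore-only mice and opsin mice shocked without light. Because laboratories get differing results, she must measure the effect herself before assigning it a value.

If only opsin mice trained with light show a reversible increase, in either chamber, the model needs a term for fear expressed during silencing, without assuming that it represents the context. I recommend collecting these sessions before she fits any learning rates.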